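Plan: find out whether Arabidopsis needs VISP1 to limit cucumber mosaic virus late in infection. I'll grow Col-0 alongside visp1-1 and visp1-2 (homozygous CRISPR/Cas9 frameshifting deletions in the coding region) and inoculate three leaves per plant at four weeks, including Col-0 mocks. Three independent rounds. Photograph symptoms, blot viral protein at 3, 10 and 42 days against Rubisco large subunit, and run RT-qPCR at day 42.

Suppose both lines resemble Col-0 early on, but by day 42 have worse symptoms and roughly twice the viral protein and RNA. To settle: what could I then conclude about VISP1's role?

I start inside a mutant cell as the virus arrives. It may still transcribe VISP1, but its ribosomes leave the correct frame at the deletion. Could it still make something useful, through a fragment or a downstream start? That would have to preserve substantial function in both alleles, which is unlikely with coding frameshifts. Residual activity would also tend to hide a phenotype, so it would not readily explain the extra virus. Two alleles agreeing makes an unrelated mutation unlikely too.

Over the first ten days, the virus replicates and spreads much as it does in Col-0. By day 42, my plant is ten weeks old and has been infected for six, so its sicker leaves may be breaking down Rubisco. Could that inflate my protein ratio? Rubisco would need to halve relative to Col-0 to explain everything, which I would see on equally loaded blots. Viral RNA, measured against a stable reference transcript, also rises by the same amount, so a loading artefact is a poor explanation. Sampling systemic leaves of matched age keeps the comparison fair.

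I could therefore conclude that VISP1 is needed for full restriction of cucumber mosaic virus accumulation and symptoms late in infection under these conditions, with its loss allowing about twice as much virus. I would have no evidence of an early requirement at days 3 and 10. The experiment would leave the mechanism open, including whether VISP1 acts directly on a viral component or through host defences.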